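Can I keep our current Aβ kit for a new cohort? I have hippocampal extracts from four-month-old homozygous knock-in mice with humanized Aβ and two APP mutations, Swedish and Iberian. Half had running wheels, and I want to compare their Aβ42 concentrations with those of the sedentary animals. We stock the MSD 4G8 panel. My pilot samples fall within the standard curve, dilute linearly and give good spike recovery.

Yes, keep it. You would have reason to compare detectors on pooled extracts, and to doubt the supplied calibrator, if a mutation changed the stretch of Aβ that an antibody binds. Arctic does that to 4G8, although even then the epitope map cannot tell you which kit is more sensitive. Your mice carry Swedish and Iberian, which both lie outside the Aβ42 peptide. They alter cleavage, but the Aβ42 released is the ordinary human form. Use the supplied standards in matched buffer, correct for dilution and tissue weight, and compare your groups.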